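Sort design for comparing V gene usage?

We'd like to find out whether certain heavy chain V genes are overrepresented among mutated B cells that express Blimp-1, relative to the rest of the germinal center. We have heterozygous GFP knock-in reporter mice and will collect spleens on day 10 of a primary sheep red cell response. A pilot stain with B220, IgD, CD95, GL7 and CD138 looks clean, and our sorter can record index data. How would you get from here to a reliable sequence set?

Best answer: Let GFP brightness decide which cells with little or no GL7 you keep: bright ones go in, and dim ones stay out. Cells apparently lose GL7 as Blimp-1 climbs, so a standard germinal center gate would skew your V gene counts toward early stages. Dropping GL7 altogether would mix in mostly germline, probably extrafollicular cells.

1. Draw a B220-positive, IgD-low, CD95-positive parent gate with no GL7 limit. Skip light and dark zone gates, since dim cells occupy both and bright cells can fall outside either.
2. Plot GL7 against GFP, setting the detection threshold on wild-type germinal center cells. Split the positive range, about 1.5 to 2 logs, into dim and bright. CD138 marks mainly the bright portion.
3. Sort three fractions: GL7-positive dim, GL7-positive bright, and GL7-low or negative bright.
4. Omit GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells, which are mostly unmutated on day 10. Don't reject on CD138 alone, because late germinal center cells carry it.
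5. Use indexed B220, CD95 and CD138 values to refine the boundary between GL7-low bright cells and plasma cells.
6. Deposit cells directly for PCR. Bright cells clone especially poorly on feeders, so culture would add bias.
7. Sequence a few cells from every fraction, including those omitted. Add follicular B cells for background error and GFP-negative germinal center cells as your mutated reference.
8. Retain in-frame sequences without premature stops, and assess only bases with quality scores of at least 30. Mutation load is 100 × germline mismatches ÷ bases assessed. Keep fractions in which most cells exceed background, then compare V gene usage.

Don't skip the validation, as the supporting data are sparse, especially for GL7-negative dim cells. Mutations imply germinal center origin without proving it or establishing antigen specificity. Recheck the gates for other reporters, tissues or antigens, and especially for later or recall responses, when conventional plasma cells may be well mutated.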